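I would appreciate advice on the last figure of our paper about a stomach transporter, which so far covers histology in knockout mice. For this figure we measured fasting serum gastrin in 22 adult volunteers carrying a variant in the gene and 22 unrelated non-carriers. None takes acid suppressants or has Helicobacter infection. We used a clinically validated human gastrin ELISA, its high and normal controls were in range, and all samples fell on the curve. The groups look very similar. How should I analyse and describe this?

Go ahead with the standard comparison. A flat result from a human gastrin kit is doubtful when the samples are mouse serum and nobody has shown that the kit detects a rise in that species. Your sera came from people, for whom the assay is validated, and its routine controls passed. There is no reason here to add control animals or change assay.

Average any replicate wells for each volunteer and take natural logs. Subtract the non-carrier mean from the carrier mean, and obtain a Welch 95% confidence interval for that difference. Exponentiate the difference and both limits to give a ratio of geometric means with its interval. Plot every participant on a logarithmic axis, and give the ratio in the legend.

Let the interval determine your wording. If it includes one and excludes changes large enough to matter, say that fasting gastrin was similar within those bounds. If it is wide, say that you detected no difference but the estimate is imprecise. Keep that conclusion to the human carriers.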